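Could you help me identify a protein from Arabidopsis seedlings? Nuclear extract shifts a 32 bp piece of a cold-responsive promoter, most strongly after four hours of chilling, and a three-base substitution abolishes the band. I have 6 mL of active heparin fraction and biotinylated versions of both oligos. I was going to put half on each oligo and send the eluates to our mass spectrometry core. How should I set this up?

Give each half two binding rounds, in opposite orders. After a single round, sticky proteins can swamp your factor, and some factor clings to mutant DNA, so subtracting the control list could delete it.

1. Use your four-hour material in gel-shift salt. Titrate poly(dI-dC), starting near 15 µg/mL.
2. Prepare two portions each of wild-type and mutant beads with equal DNA loading.
3. Rotate 3 mL with each bead type for an hour in the cold. Save the supernatants.
4. Incubate the mutant-bead supernatant with fresh wild-type beads, and the wild-type-bead supernatant with fresh mutant beads. Both inputs are now precleared, and the control has lost the factor.
5. Wash the second beads identically and elute in steps up to 1 M KCl. Submit the active wild-type fraction and its matching control.

Support for this design is limited, so assay the first supernatants. The shift should survive mutant beads and mostly disappear after wild-type beads.

Background will remain. Rank hits by spectral counts and distinct peptides, then test the leaders, translated in vitro, singly and together for the native shift.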